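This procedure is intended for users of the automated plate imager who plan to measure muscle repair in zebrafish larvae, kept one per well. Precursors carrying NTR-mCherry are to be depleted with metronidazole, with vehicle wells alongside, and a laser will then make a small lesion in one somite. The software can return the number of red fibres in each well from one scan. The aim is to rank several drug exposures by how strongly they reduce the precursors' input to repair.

The depleted wells combine ablation with injury. With pax7b ablation and needle wounds, that combination briefly reddens fibres and inflates counts by an unknown amount. Laser lesions therefore need checking before exposures are ranked.

1. Acquire a z-stack of the target somite before firing the laser, because many superficial fibres may be red from the outset.
2. Rescan that somite at about 2, 24 and 48 hours without changing acquisition settings. One scan cannot show whether a fibre will fade.
3. Match fibres between scans, and accept those that acquire persistent red after the first few hours. Vehicle wells supply the normal timing, but cannot reveal an effect that requires ablation.
4. Put fibres that brighten early and fade in their own column, since brief colour proves neither precursor survival nor lasting repair.
5. Export counts both including and excluding that column, because the exclusion's effect on accuracy is unknown.

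Rank the exposures on new, persistent label at 48 hours, in place of the software's raw total.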